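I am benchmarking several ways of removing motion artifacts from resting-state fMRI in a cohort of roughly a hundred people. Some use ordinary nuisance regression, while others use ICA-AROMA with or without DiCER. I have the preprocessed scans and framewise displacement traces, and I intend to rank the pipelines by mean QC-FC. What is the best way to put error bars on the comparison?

Most people would process everything once and bootstrap the participants. That misses the variation from ICA's random start, which a cohort does not cancel and DiCER increases. Identical data can produce mean QC-FC on either side of zero.

Instead, repeat each AROMA pipeline about ten times with fresh seeds, recalculating everything from the decomposition through to QC-FC. Plot the mean across repeats, with bars spanning the minimum and maximum. Treat any rival inside those bars as having a run-dependent rank. Afterward, use a paired participant bootstrap on run-averaged differences for sampling uncertainty.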